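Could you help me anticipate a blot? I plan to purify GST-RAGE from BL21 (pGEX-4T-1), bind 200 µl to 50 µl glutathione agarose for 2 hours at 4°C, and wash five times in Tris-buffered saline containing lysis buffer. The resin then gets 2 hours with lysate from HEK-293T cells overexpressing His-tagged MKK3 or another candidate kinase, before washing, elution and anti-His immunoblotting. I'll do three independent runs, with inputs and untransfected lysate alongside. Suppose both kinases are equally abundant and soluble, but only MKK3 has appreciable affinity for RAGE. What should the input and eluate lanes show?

Anti-His detects the tagged kinases, so the inputs report what was offered to the resin and the eluates report what survived washing. Equal abundance and solubility leave binding as the source of any difference.

Could MKK3 be retained by GST or agarose instead? Soluble kinases generally leave little on well-washed resin, and background from the His tag or trapped lysate would affect both candidates. MKK3 would need a stickiness of its own, which is what a GST-only lane tests when affinity is unknown. Since you stipulate that it binds RAGE, any such sticking would only add to a band already expected.

The inputs should therefore show similarly strong bands, with His-MKK3 at roughly 40 kDa and the other kinase at its own size, and neither in untransfected lysate. Across the three runs, the MKK3 eluate should show a clear band at roughly 40 kDa, the other kinase's eluate little or nothing, and the untransfected eluate no specific band.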